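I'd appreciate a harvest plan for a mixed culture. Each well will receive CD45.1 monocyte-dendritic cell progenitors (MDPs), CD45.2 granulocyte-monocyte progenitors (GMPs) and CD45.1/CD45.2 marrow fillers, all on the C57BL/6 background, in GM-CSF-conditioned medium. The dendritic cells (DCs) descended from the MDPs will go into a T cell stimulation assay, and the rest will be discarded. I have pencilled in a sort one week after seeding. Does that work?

Keep your sort around day 7. MDP-derived DCs peak within the first week in this medium, and they hold to that timing when GMPs grow beside them.

A one-week harvest causes trouble when the GMP progeny are the ones you want. Their DCs peak beyond the second week, so an early collection badly understates what they can supply, and those cultures need about three weeks. You are discarding that lineage, which means its slower pace has no bearing on your date.

Here is how to run it.

1. Sort the two progenitor populations and seed them together with the fillers. A working format is a 48-well plate with 500 sorted progenitors and 50,000 fillers per well.
2. Use DMEM-based medium containing 7% fetal bovine serum and 3% GM-CSF-conditioned medium.
3. After three to four days, remove half the volume and add the same amount of fresh GM-CSF medium.
4. Collect the wells on day 7, pool those belonging to the same replicate and stain with a viability dye and antibodies to CD45.1, CD45.2, CD11c and MHC II.
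5. Gate live singlets that are positive for CD45.1 and negative for CD45.2. This excludes both the GMP descendants and the double-positive fillers.
6. From that gate, sort the CD11c+ MHC II-high cells. Check their purity and count them before adding them to your T cells.

Let the congenic markers decide origin. Early MDP-derived DCs are mostly CD32b-negative, but that receptor alone cannot separate them from DCs made by the fillers.

Expect to see few DCs in the CD45.2-only gate that day. This is normal for GMPs at one week and gives you no reason to postpone. Waiting would add a fortnight of feeding and take your wanted population past its peak. Confirm the booking and have the T cells ready for that afternoon.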